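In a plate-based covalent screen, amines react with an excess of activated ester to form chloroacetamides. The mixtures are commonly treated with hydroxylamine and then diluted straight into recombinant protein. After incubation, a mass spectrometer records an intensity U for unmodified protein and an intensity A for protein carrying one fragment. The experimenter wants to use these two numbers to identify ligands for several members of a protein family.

Labelling is A/(A + U), which is meaningful only while A + U stands well above noise. Because nothing is purified, the protein also meets either leftover ester, which can acylate it, or hydroxylamine, which can collapse A + U. Routine quenching therefore risks the measurement itself, and homologues cannot predict that risk.

It follows that each protein's absolute signal must first be measured under assay conditions, with and without hydroxylamine. Where it falls, skip quenching, provided reagent-only controls remain largely unmodified. Since ester then persists, reject multiple adducts and confirm hits using purified material.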